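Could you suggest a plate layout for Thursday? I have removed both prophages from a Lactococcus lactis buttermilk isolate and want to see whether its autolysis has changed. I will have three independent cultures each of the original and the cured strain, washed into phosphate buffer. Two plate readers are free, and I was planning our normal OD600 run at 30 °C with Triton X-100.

Book both readers, setting one to 30 °C and the other to 37 °C. On each plate, run every culture with and without 0.05% Triton, and make the detergent-free 37 °C wells a primary comparison. Triton can hide a strain difference by permeabilizing membranes, while cooler plain buffer may yield too little lysis to expose it.

Read every 15 minutes and compare the percentage fall in blank-corrected OD600 within each condition, allowing for culture variation. Evidence for this pattern is narrow, so confirm whatever you find with fresh cultures next week.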